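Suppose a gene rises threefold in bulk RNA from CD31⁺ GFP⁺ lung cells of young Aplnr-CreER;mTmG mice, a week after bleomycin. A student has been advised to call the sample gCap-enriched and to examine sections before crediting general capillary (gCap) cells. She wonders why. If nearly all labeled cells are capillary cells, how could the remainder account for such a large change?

They can because each cell contributes in proportion to its expression.

The driver switches on GFP in gCap cells and in subsets of arterial and venous endothelium. All carry CD31, so all qualify for the sort. Assuming equal total RNA per cell, the bulk level is

B = (1 − f)C + fV,

where f is the arterial and venous fraction, V their expression, and C the gCap expression.

For illustration, borrow f = 0.04 from sections, since the fraction in a sort is unmeasured. With C = V = 1, B is 1. Tripling both gives 3, but so does leaving C unchanged and raising V to 51. Capillary markers cannot supply f, because the minority shares many of them.

It follows that she must either observe the compartments separately or shrink f. For the latter, CD157⁻ and Kit-high gates are candidates needing purity and yield validation, as Kit selection may lose activated gCap cells.

For this gene, she should probe age- and treatment-matched reporter sections, identify veins and arteries by anatomy with Slc6a2 and αSMA, and assign the rise to the labeled vessels that show it.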